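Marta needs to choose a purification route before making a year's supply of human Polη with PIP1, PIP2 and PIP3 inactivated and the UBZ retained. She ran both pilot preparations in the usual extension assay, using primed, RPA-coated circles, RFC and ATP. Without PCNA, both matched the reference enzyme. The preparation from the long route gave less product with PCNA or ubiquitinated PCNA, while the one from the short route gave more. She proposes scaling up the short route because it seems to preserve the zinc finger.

Favor the long route, and investigate the short route's product for a mix-up or contaminating polymerase. A genuine triple PIP mutant should lose activity with both clamps, probably because loading hinders access to the primer end. The UBZ needs at least one PIP box to stimulate, so extra product does not indicate better folding.

Before scaling up, divide each clamp lane's extended fraction by its no-PCNA value. Require normal basal activity and both ratios below one, with wild type above one alongside. Published support is slim, so confirm this in replicate and test loading dependence by omitting RFC.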